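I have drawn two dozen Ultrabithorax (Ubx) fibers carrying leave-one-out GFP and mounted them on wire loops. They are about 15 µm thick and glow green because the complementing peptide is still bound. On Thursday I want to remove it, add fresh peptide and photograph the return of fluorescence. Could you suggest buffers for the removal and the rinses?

The usual choice is low-salt acid, but the emptied GFP then appears to stick to positive Ubx through negative residues around its pocket, blocking rebinding. Include 1.0–1.25 M NaCl during both stripping and refolding to screen that attraction. Soak for 10 minutes in 100 mM glycine-HCl, pH 2.0, then rinse three times in 100 mM sodium phosphate, pH 8.0, all at that salt level. Using 0.5 M is too little, while 1.5 M leaves high background. Evidence is limited, so confirm recovery against stripped fibers given no peptide.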